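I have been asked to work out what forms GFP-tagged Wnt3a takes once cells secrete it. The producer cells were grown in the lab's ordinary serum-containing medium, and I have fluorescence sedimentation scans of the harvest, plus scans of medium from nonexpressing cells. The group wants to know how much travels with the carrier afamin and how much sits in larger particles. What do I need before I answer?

Normally I would assume that serum supplies working afamin, but routine inactivation at 56 °C impairs its ability to complex Wnt3a. So I must check the bottle. If it was heated, I expect a weak 7 S peak and mostly large assemblies. I will condition fresh media with one serum lot, used unheated, heated, and heated plus purified afamin, then compare peak areas. Even intact afamin leaves about half the signal in large assemblies. I should not call them junk, since they appear active and Wnt-binding proteins can dissociate them.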